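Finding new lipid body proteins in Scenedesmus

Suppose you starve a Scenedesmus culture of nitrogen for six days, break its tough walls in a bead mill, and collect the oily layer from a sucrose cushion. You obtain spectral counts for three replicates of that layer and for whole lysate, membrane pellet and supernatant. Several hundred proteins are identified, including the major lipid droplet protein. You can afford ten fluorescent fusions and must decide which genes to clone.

It is tempting to keep whatever is at least as enriched as the major lipid droplet protein. Yet a ratio compares shares of two samples, and in a crude isolate this protein may have about the same share everywhere. Debris in the oily layer and stray droplets in the controls are possible reasons. Its ratio therefore supplies no cutoff and no verdict on the isolation. Look instead for plenty of this protein and intact, stainable droplets.

For proteins with two or more peptides, present in all three replicates, calculate:

Abundance = (count/length) / sample total of (count/length).

Average the replicates and divide by each control's value, noting absences. Anything in the most abundant tenth qualifies outright. Also admit proteins found only in the layer, enriched over tenfold against any control, induced over fivefold, or homologous to lipid-related proteins.

Set aside evident contaminants and choose mostly from the top by abundance. Between close neighbors, favor enrichment over all controls, while saving a few slots for plentiful, unenriched proteins. Induction should not lift a scarce protein, and real coat proteins can lack hydrophobic anchors.

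This ordering rests on little evidence, so verify with Nile red, expecting only a minority of fusions to colocalize.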